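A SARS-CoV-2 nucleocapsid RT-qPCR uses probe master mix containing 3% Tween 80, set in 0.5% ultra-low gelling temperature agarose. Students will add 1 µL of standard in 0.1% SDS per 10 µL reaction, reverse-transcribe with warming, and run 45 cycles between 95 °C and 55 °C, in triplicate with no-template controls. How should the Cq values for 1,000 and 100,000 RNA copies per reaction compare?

The SDS stands out because it can inhibit reverse transcriptase and polymerase. However, tenfold dilution leaves 0.01%, and Tween 80 is present at roughly 300 times that amount by weight, ample to sequester it in mixed micelles. Both standards also receive the same amount. The agarose melts on warming and stays liquid throughout cycling, so amplification should proceed normally.

A 100-fold difference in template corresponds to log₂(100), or about 6.6 doublings. The 100,000-copy reactions should therefore have a Cq about 6.6 cycles lower than the 1,000-copy reactions, or about 7.2 lower at 90% efficiency. Triplicates should agree closely, and the no-template controls should give no Cq.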